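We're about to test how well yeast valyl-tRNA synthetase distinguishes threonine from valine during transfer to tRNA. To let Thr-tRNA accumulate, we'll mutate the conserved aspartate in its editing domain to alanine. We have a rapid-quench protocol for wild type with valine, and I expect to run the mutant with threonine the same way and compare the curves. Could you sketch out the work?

The most useful addition is valine transfer by the mutant, which should be your reference for threonine.

In the related isoleucyl-tRNA synthetases, this substitution can do more than stop editing. Cognate steady-state charging drops three- to fourfold in the yeast cytosolic enzyme and in a eukaryote-like bacterial enzyme, and transfer is about 3.5 times slower in the latter. That makes ValRS worth checking, without showing that it is affected. If it is, your comparison would overstate rejection of threonine and your sampling might stop short.

First, form the valyl adenylate on both proteins. Use your established conditions, or adapt this IleRS recipe: 5 min at 30 °C with 20–30 μM enzyme, 8 mM ATP, 0.008 units/μl inorganic pyrophosphatase and amino acid. It uses 5 mM isoleucine or 16 mM valine, so you will need to establish suitable valine and threonine levels for ValRS.

Second, react both proteins with limiting labelled tRNA from a single preparation on the same day. Fit product against time to P(t) = A(1 − exp(−kt)), with A as the amplitude and k as the rate constant. A steady-state assay is no substitute, as it also depends on other steps in the cycle and on how much enzyme is active.

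Third, repeat the mutant run at double the concentration, and go higher for as long as k keeps growing.

Fourth, settle the timing. Matching rates mean that your protocol can stay, and any fall in turnover should prompt an active-site titration before you explain it. A mutant that is slower even at saturation needs a longer course. Start by trying your present times multiplied by the fold slowdown, and see whether they capture the plateau.

Finally, form the threonyl adenylate on the mutant and follow transfer to completion. Report k(Val)/k(Thr) from that one protein, and describe it as the mutant's discrimination at transfer.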